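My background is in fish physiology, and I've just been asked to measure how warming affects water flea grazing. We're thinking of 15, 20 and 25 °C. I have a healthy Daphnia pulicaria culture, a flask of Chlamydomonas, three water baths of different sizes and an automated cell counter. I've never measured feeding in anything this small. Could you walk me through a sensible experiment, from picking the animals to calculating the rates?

Measure algal disappearance against animal-free controls, piloting first for a 20 to 30% decline.

1. Pick similarly sized adults with a wide-bore pipette and acclimate them, fed, for 48 hours.
2. Per temperature, prepare six jars of five rinsed animals and three controls, each with 50 mL of filtered medium at 10,000 cells/mL. Check your counter's precision at that density.
3. Use identical jars and fill depths, whatever the bath size. Deeper, narrower water can slow swimming and grazing even at equal volume.
4. Incubate in darkness for about three hours, mixing gently every half hour.
5. Count initial and final samples, then measure body lengths.
6. Calculate clearance as V × [ln(start/end) with grazers minus ln(start/end) in controls]/(animals × hours), with V in mL. Multiply by mean cell concentration for ingestion.

Run it three times, rotating temperatures among baths to separate warming from bath effects.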